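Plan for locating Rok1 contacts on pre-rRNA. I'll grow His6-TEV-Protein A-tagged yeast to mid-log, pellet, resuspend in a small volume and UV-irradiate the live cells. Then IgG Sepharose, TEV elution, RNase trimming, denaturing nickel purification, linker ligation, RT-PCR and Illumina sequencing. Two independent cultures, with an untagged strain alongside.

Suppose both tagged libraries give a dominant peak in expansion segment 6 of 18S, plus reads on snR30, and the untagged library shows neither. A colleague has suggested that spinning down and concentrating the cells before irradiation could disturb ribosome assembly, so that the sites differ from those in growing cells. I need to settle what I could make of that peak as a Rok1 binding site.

I could take the ES6 peak as a real Rok1 contact site in cells. UV crosslinks only protein and RNA in direct contact, and denaturing nickel purification strips away noncovalent partners. Agreement between cultures, with nothing in the untagged strain, argues strongly against abundant rRNA background. The snR30 reads fit too, since snR30 base-pairs within ES6 and Rok1 is needed for its release.

Could pelleting have created the site? Pre-rRNA turns over in minutes and ribosome synthesis responds quickly to nutrients, so handling may shift the mix of intermediates, changing peak heights or losing fleeting contacts. To overturn this reading, though, it would have to move most crosslinkable Rok1 to a new site that happens to be where its functional partner binds. That is implausible for a brief spin of live cells, so I'll keep the protocol and irradiate promptly.

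I'd report ES6 as the major Rok1 crosslinking site in the 18S region of pre-rRNA, and use recurrent deletions and substitutions in the reads to locate the contacted nucleotides.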